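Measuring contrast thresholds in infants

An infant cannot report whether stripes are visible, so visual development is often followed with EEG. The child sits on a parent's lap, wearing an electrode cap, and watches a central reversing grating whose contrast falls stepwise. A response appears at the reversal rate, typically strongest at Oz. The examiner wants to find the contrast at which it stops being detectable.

Detection depends on signal relative to noise. A whole-head average reference preserves amplitude, but retains shared occipital background and imports artifacts from squirming. If the response maps compactly around Oz, repair bad channels and subtract the mean of Oz, O1, O2, POz and Iz from each channel. This approximate Laplacian can remove proportionally more noise than response, giving higher z-scores and steadier thresholds despite fewer microvolts. Analyze one electrode, since the five now sum to zero. Support comes from limited adult data, so compare repeatability under both references in your infants.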